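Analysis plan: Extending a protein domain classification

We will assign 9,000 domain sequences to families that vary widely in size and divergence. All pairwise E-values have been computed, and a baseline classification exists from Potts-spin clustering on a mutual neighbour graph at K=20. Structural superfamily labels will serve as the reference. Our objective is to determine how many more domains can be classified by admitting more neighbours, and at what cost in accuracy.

The customary approach reclusters everything at large K and charges extra errors to newcomers. However, previously clustered domains can contribute most of that increase while newcomers are largely correct. Because support for this pattern is limited, we will calculate it directly: error change = change among shared domains + errors among gained − former errors among lost.

To protect existing assignments, we will use K=2, 6, 20, 64 and all neighbours successively. Clusters that melt without splitting will be frozen, and only their most central members will join unassigned domains in the next round.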